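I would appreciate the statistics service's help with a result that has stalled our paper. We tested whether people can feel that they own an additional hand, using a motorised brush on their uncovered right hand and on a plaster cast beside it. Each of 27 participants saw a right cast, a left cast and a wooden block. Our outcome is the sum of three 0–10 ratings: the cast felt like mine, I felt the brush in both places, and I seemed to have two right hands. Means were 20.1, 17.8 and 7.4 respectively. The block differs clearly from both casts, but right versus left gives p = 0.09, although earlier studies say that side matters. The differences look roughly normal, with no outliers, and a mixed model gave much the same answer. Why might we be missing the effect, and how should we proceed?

The likeliest explanation is that your sum dilutes the effect. With the real hand visible, synchronous brushing can be felt in both places about as strongly with a left cast as with a right one, even though the left feels less like one's own. That item may therefore add noise without distinguishing sides, though a small effect on touch remains possible. Limited power comes next: your result implies a standardised paired difference of about 0.34, which 27 people would detect only about 40% of the time. Your checks give no reason to change the test.

1. Plot the right-minus-left difference for each item. Dilution would show as a difference in ownership and "two right hands", with little in touch. The "two right hands" item could favour the right cast through wording alone, so ownership is the cleaner test. To show that side affects ownership more than touch, test each person's ownership difference minus their touch difference against zero.
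2. Check for ratings piled up at 10, and compare presentation orders, since a ceiling or carryover could compress the difference.
3. Report the planned result as primary: a difference of 2.3 points, with a 95% confidence interval of roughly −0.4 to 5.0. Label the item analyses as exploratory and report all three.
4. Compare that interval with earlier estimates on a comparable scale, as your result may be compatible with them.

You can submit on that basis, describing laterality as inconclusive. If the claim is essential, preregister a fresh sample with ownership alone as the primary outcome and touch as secondary. About 70 participants gives 80% power at your observed effect size, and ownership alone may need fewer. Avoid topping up the present sample until it reaches significance.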